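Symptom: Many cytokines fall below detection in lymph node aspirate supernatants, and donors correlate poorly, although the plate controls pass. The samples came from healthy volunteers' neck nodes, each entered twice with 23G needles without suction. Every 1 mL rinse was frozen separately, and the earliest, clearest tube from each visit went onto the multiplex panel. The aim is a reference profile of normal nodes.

Remedy: Run the first rinse of the second pass, even if it looked bloody. First passes tend to recover less protein, less consistently, and roughly hundredfold dilution makes that costly. Do not pool in the weaker later rinses. To check carryover, fill an identical needle with the donor's finger-prick blood, flush with 1 mL of PBS, and process it alike. Proteins detected only in the aspirate are unlikely to reflect blood. Support for this preference is limited, so compare both passes in a few donors before rerunning everyone.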